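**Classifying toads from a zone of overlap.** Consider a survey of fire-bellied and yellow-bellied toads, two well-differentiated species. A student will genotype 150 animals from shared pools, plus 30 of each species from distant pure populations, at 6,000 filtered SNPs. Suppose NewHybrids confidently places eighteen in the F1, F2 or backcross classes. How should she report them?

She should report them as recent hybrids. Pure animals can be mistaken for hybrids when the calls rest on a handful of microsatellites, and such calls need verifying. Her classifications come from thousands of SNPs analyzed with pure references of both species, which is the kind of evidence that settles the matter. No additional test is needed. She can assign each toad to its best-supported class, list the probabilities, and conclude that the species interbreed, with recent hybrids making up eighteen of the 150 toads sampled from shared pools.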